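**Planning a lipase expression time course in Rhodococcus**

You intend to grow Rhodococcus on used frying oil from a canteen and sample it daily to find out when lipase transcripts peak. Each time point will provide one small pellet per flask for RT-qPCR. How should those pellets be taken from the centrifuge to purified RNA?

**Likely trouble:** Extracting the pellets as they come mostly fails for some Rhodococcus strains grown on this oil, even with a procedure that is dependable in LB. Steel beads are a poor fallback, since they rarely yield visible rRNA bands in this genus.

**Procedure:**

1. Wash about 10 mg of wet cells with 500 µL of 0.1% Tween 80, spin and discard the liquid.
2. Wash again with 500 µL of 0.5% NaCl.
3. Lyse in 100 µL of 40 mg/mL lysozyme for 1 h at 37 °C. At this step, also add 10% SDS, 10 µL at a time, until the solution turns clear.
4. Purify on an RNA Solo silica column.
5. Check the 23S:16S ratio, expecting roughly 1.5 and suspecting degradation below 1.
6. Apply DNase, and run controls without reverse transcriptase beside the lipase assays.

**What to keep:** Washing restores recovery when SDS is present, but has not been shown to do so alone. Use both washes and the SDS on every pellet, starting with the first day.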